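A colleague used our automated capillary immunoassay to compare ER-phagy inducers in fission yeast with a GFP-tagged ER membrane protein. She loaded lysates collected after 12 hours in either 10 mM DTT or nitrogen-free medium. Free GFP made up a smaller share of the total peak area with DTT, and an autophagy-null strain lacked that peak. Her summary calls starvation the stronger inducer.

A free GFP peak appears only after ER reaches the vacuole and proteases cut the reporter. DTT can inhibit that cutting, so any instrument measuring cleavage may understate its effect, even reversing the order. The null control cannot reveal this, and her ranking remains unresolved.

She should repeat both treatments, with an untreated control, in fusion-defective fsc1Δ cells. Using electron microscopy, she should count autophagosomes enclosing a membrane ring in more than 50 cells per condition, then compare counts per cell. More capture with less cleavage under DTT would suggest impaired degradation.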